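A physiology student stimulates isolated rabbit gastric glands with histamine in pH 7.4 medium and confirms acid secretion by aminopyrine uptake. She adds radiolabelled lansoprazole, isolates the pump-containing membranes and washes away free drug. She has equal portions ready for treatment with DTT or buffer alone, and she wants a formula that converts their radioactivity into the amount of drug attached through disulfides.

Subtract the protein-bound counts remaining after DTT from those remaining after buffer alone. This would miss some cysteine-bound drug if lansoprazole had reacted without acid activation, when reduction-resistant adducts can form. These glands were secreting acid, however, so the usual disulfides are expected.

Each cleaved disulfide releases one labelled molecule. After complete reduction and washing, the DTT portion therefore holds only background, B, while the other holds T = B + Sn, where S is counts per mole and n is moles of disulfide-bound drug. Rearranging gives n = (T − B)/S.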